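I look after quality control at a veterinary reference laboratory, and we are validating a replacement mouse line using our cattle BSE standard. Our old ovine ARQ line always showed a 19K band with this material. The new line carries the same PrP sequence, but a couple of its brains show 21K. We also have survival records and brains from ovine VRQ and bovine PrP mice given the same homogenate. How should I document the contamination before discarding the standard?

Those bands do not establish contamination. BSE can give 21K in some recipients, and uniform results in one line do not predict another with identical PrP. Blot each positive brain separately. Then calculate each line's transmission efficiency, multiplying the fraction positive by a survival score (1.00 when positives average under 200 days, falling one sixth per 100-day band to 0.17). BSE should rank lower in VRQ than in both ARQ and bovine mice, with mostly diglycosylated PrPSc in the latter. This rests on limited goat evidence, so check against an independent BSE reference.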